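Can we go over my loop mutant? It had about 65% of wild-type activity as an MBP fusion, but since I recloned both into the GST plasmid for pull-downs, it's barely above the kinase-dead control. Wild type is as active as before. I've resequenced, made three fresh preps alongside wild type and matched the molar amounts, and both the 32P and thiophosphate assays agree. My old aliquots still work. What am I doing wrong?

Probably nothing. A loop mutant can be active with MBP and nearly dead with GST while wild type works with both. Fresh preps and a second assay reproduce the construct's behaviour, so they can't tell you which reflects the native enzyme. There are three plausible explanations.

1. MBP was helping a marginally stable mutant to fold. GST is much poorer at this, so equal amounts of protein can contain very different amounts of folded kinase. Try inducing overnight at 16 to 18°C with 0.1 mM IPTG, then remove aggregates by gel filtration.

2. GST dimerisation, or the new linker, holds the kinase in an arrangement that wild type tolerates but the altered loop cannot. Cleaving the tag or adding a longer flexible linker should help.

3. The mutant autophosphorylates poorly as a GST fusion, which is especially plausible if you changed the activation loop. Preincubate with 1 mM cold ATP and 10 mM magnesium for 30 to 60 minutes, then desalt before assaying.

The quickest test, assuming you have protease sites, is to cleave both mutant fusions and both wild types, then assay cut and uncut side by side with your kinase-dead control. Spin after cleavage and check the supernatants on a gel.

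If the mutant recovers when GST comes off, GST was interfering. If it precipitates or dies when MBP comes off, MBP was propping it up. If each keeps its original activity, the difference probably arose during expression. In that case, protein in the gel filtration void points to misfolding, while a well-behaved protein with less shift on a Phos-tag gel points to poor activation.

For the pull-downs, I'd go back to the MBP fusions on amylose resin, with MBP alone as the control, or put the GST on the binding partner. Lost binding with the present GST mutant would be hard to interpret. When you report the 65%, specify that it was measured as an MBP fusion, and give the GST and cleaved values too. While they disagree, describe the effect as construct-dependent and hold off calling the residue required or dispensable.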